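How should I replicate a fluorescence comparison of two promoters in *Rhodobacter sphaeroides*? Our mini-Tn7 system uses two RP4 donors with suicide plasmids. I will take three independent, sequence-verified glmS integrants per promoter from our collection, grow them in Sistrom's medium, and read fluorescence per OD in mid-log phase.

That delivery system catches my eye, because methods relying on two temporary components can be very unproductive in some hosts. In wild-type *R. sphaeroides*, triparental Tn7 mating may give no colonies. Adding a conjugal helper recovers integrants, for no known reason, and pre-expressing tnsABCD from a curable plasmid helps substantially.

But poor recovery matters only when you must obtain or count integrants. Yours are already in the collection, and however rare they were, that frequency doesn't enter a measurement of fluorescence.

Grow all six clones together on each of three days, subtract the untagged parent's background, and compare promoters with clone as the biological replicate. There is no need to remake them with a helper or pre-expressed transposase.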